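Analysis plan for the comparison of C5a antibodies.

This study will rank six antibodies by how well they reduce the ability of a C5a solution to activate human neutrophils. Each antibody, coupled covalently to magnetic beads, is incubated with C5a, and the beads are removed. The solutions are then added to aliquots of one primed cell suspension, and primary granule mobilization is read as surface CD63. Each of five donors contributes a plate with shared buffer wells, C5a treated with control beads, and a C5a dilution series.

Surface CD63 will be the endpoint, and all antibodies will be compared against the shared controls.

This choice would be unsafe for ranking granule release after treatments that act on signaling inside the cell. Depending on the pathway, such treatments can abolish myeloperoxidase release while sparing roughly half the CD63 signal, and they can reduce CD63 at rest. They call for a cargo assay and a separate unstimulated baseline per treatment.

Here the antibodies leave with the beads before any cells are exposed. Every well starts with the same neutrophils, with the same signaling machinery and resting CD63, and differs only in how much C5a it receives. Neither addition is therefore needed.

The analysis will proceed in six steps.

1. Events will be gated on viable single neutrophils, with gates held constant within each donor. Median CD63 intensity will be averaged across replicate wells, and percent positive will be recorded as a secondary measure.
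2. A plate will be accepted if C5a treated with control beads gives a response clearly above buffer.
3. The dilution series will be inspected to confirm that the working concentration lies on the rising part of the curve, where removal of C5a produces a visible change.
4. Percent reduction will be calculated within each donor as 100 × (C − A) / (C − B). In this expression, C is the signal with control beads, A is the signal with antibody beads, and B is the signal with buffer.
5. Antibodies will be ordered by mean reduction across the five donors. Comparisons will be paired by donor, and differences that cannot be distinguished from noise will be reported as ties.
6. The report will show individual donor values, means and confidence intervals, and will describe the outcome as reduction of C5a-induced CD63 mobilization.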